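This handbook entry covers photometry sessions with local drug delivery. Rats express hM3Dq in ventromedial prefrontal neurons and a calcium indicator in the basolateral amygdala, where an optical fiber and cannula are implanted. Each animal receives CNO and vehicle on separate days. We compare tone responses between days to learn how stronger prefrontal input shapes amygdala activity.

1. Leave the CNO condition's direction unlabeled at first. Terminal hM3Dq can reduce evoked transmission, perhaps by a third in slices of this pathway. Photometry cannot settle the matter, because population calcium reflects many inputs and local inhibition.
2. Prepare separate rats with channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone to reveal off-target drug effects. Wait about six weeks for expression.
3. Record light-evoked excitatory currents in amygdala slices without prefrontal cell bodies, so that somatic excitation cannot contribute. Follow five stable minutes with 10 μM CNO, and average the last five minutes.
4. Apply a two-sided test to 100 × (CNO − baseline)/baseline. You need your own measurement because support for suppression is sparse, varies among labs, and does not establish what happens in vivo.
5. Describe the sessions as pathway activation only if currents grow while controls stay steady. Otherwise, validate a different tool, since you could attribute to stronger input a signal caused by weaker input.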